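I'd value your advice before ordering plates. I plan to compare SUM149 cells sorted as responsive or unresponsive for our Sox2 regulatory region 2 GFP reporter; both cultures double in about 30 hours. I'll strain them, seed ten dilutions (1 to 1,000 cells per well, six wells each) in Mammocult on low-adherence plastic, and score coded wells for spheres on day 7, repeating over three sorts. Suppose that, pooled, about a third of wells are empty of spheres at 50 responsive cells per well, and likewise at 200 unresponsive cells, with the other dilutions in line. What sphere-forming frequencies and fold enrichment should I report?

A sorted cell experiences shear, a wait in a collection tube, straining and then life without attachment. Some cells die, and survivors may pause before dividing. Both fractions undergo the same handling, so with similar waits this mainly lowers both absolute frequencies. Surviving in suspension is also part of what the assay is meant to measure.

Once settled, a founder has 168 hours to become countable. At 30 hours per doubling, that allows about 5.6 divisions, or roughly 50 cells, falling to about 30 after a day's lag. A faster-growing fraction could cross the size threshold sooner and appear richer in founders. However, these cultures double at the same rate. Growth in suspension could differ, but it would have to leave three quarters of the unresponsive founders below the threshold to explain the whole result, and nothing given suggests that.

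A drifting cell may also meet neighbours and form a clump that resembles a sphere. Straining removes starting clumps, while substantial later aggregation would tend to make positive wells rise too steeply with cell number. The agreement across dilutions argues against this being a major contribution.

Under the single-hit Poisson model, the fraction of empty wells is exp(−fN), where f is the founder frequency and N is the number seeded. One third empty corresponds to about 1.1 founders per well, giving 1.1/50 for responsive cells and 1.1/200 for unresponsive cells.

The values to report are therefore about 1 in 46 (2.2%) for responsive cells and 1 in 182 (0.55%) for unresponsive cells, a fourfold enrichment in sphere-forming frequency under these day 7 conditions. Final estimates and confidence intervals should come from fitting all ten dilutions, for example in ELDA. The plates can be ordered as planned, with 360 wells needed across both fractions and three sorts.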